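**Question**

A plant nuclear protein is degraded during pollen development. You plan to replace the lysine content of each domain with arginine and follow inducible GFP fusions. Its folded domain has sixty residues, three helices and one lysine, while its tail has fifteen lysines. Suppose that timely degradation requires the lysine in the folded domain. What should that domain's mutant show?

**Model answer**

Domain-wide replacement can mislead when several changes share a fold. In a linker histone, a stabilizing substitution can be hidden by its companions, possibly because they destabilize the protein, and the mutant then disappears on time.

Such masking needs additional substitutions. This domain contains only one lysine, so its domain-wide mutant is already a single-site mutant, and there are no companions to cancel the effect.

The reporter should therefore persist after wild type has gone. Build it as planned and score the fraction of stage-matched pollen retaining signal in independent lines. Consistent persistence would point directly to that residue, with no block left to subdivide.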